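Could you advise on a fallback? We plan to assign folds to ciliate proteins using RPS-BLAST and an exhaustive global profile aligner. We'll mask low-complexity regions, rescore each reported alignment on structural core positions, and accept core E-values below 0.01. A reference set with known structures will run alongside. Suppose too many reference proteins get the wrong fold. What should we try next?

Before changing the core definitions, consider that your single threshold sits downstream of two different selection processes. Where candidates must look promising merely to be reported, the surviving false ones have a head start in any related scoring. An exhaustive search can report many feeble errors that are easily removed.

RPS-BLAST extends promising seeds into local matches, so I'd suspect its errors of surviving rescoring more often. If so, tightening the common threshold enough to remove them could needlessly cost you real assignments from the global aligner.

This kind of mismatch occurs with HMMER. Wrong-superfamily hits look stronger after fold-critical rescoring under HMMER3 local than under HMMER2 glocal, and matching their pass rates takes a cutoff two to three orders of magnitude lower for HMMER3. Prefiltering probably contributes, but the score statistics also differ, so your pair could behave otherwise.

Your next step is therefore to split the reference results by program. Check that the strongest supposed errors aren't real structural relatives, then plot the fraction of reported wrong hits passing each core E-value. If the mismatch is present, the curves should separate. Give each program the cutoff where its own curve reaches your target, say 1%, and confirm error counts and sensitivity on superfamilies that you left out of the tuning.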